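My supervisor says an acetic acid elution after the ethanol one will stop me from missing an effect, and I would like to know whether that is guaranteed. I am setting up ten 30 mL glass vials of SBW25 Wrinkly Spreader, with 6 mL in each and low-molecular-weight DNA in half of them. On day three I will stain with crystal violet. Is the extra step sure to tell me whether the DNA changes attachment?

It works for exposing the dye that ethanol misses in your system, so include it. Wrinkly Spreader rings grown with this DNA keep more crystal violet after ethanol, even though their ethanol readings sit close to the controls. Expect about a twofold gap in the residue, although that size is not guaranteed.

What it cannot tell you is whether more cells attached. The additional stain might belong to a denser ring, or to DNA caught in the ring, since crystal violet binds both cells and DNA. A claim about cell numbers needs an independent count.

On day three, rinse three times with water, apply 0.05% w/v crystal violet for 2 minutes and rinse three times again. Extract in 5 mL ethanol for 1 hour, shaking gently, and measure at 570 nm. Empty all ten vials, however clean they look, add 5 mL of 10% v/v acetic acid and measure after another hour. The solvents affect absorbance, so test DNA against control separately in each. Report both results, and describe an excess in the acid as more retained dye.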